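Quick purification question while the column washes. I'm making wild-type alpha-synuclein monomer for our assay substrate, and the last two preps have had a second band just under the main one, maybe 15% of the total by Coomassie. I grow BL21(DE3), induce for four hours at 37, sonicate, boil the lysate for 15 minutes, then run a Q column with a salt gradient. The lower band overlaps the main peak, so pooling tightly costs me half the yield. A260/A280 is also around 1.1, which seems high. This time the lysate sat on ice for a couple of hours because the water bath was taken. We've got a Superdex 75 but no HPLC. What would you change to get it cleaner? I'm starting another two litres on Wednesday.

The lower band is most likely clipped synuclein, so I'd shorten the time before boiling and add an acid step.

1. Resuspend with 1 mM EDTA and 1 mM PMSF, and boil immediately. Boiling the cell suspension without sonicating also works.
2. Bring the cleared supernatant to pH 3.5, stir cold for 20 minutes, spin and promptly neutralise. This removes much of the nucleic acid behind your ratio.
3. Dialyse, then run a shallower Q gradient, 100 to 400 mM NaCl over 20 column volumes.
4. Use the Superdex to remove oligomers, as it probably won't resolve the fragment.

On Wednesday, boil some cells directly in sample buffer. If the band is already there, shorten induction and try periplasmic osmotic shock. Intact mass would confirm truncation, which can accelerate spontaneous aggregation.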